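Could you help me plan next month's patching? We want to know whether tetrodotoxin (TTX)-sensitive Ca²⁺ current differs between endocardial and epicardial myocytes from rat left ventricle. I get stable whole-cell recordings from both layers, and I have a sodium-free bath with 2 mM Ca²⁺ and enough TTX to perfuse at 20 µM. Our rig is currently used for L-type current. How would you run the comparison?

Most people would keep their Cs⁺ internal and subtract the TTX traces. However, Cs⁺, like K⁺, passes outward through Na⁺ channels, so subtraction retains an opposing current that can erase a layer's apparent Ca²⁺ influx.

Instead, fill your electrodes with 150 mM N-methyl-D-glucamine, which cannot permeate, plus 4 mM Mg-ATP and 5 mM EGTA, taken to pH 7.3 with HCl. Use this for both layers, then subtract and compare current densities across voltages. The evidence is sparse and comes from mice, so verify that your rat cells show no outward difference current.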